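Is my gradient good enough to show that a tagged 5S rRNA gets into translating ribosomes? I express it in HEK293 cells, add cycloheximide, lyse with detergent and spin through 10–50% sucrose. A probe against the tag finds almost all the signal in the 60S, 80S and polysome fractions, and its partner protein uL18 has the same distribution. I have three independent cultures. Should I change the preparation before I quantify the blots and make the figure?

Keep your preparation. Native gradients mislead when a loosely bound RNA comes off during lysis or centrifugation. The warning is an RNA stranded in light fractions, away from its known protein partners. Retaining such an RNA can take about 2% formaldehyde followed by sonication.

Your RNA runs with uL18 in the large subunit, monosomes and polysomes, so its complex has plainly survived the gradient. That is what you would expect for a structural part of the ribosome. Fixation would broaden your peaks and make lysis harder without solving any problem.

Load equal proportions of every fraction, keep the exposure within the linear range and subtract background. For each culture, divide the signal in the 60S, 80S and polysome regions by the total across the gradient. Plot those shares beneath the absorbance trace, alongside endogenous 5S rRNA and uL18.

To support the word "translating", include the usual puromycin control, given without cycloheximide pretreatment. The tagged RNA should move out of the heavy fractions as the polysomes collapse.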